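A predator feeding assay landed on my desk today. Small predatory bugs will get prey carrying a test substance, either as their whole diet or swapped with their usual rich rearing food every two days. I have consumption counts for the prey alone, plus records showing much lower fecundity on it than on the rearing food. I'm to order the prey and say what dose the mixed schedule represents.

What sort of animal produced my baseline? It was one that never got a good meal. My alternating bugs will be well fed, and can probably spend two days drawing on reserves while mostly ignoring mediocre prey. Trimming the baseline slightly could leave me two or three times too high.

I'll pencil in 0.3 times baseline for each prey period. Multiplying by the half of the time that prey are present gives about 15% of exclusive intake, and a similar share of the dose if each item is eaten as fully. My order still has to cover a surplus in every dish.

I can't assume that factor travels well between species. I'll check it across several cycles, with matched prey numbers, survivor counts at each swap, a record of predator deaths and predator-free blanks. Rich food alternating with nothing will show whether the prey add much nourishment.

If the mixed group suffers less, I'll look first at how little it ate. The prey-only group remains my worst case.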